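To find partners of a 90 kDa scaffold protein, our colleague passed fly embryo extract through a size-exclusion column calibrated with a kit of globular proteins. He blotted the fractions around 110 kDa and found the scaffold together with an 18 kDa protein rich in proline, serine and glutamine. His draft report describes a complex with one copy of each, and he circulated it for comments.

An elution peak arises from how readily a particle enters the resin's pores, which depends on its size and shape in solution. Unrelated particles can therefore share a fraction. The smaller protein's composition suggests disorder, so its self-oligomers could overlap free scaffold, while a true complex could emerge much earlier than its mass predicts. The calibration kit cannot distinguish these cases.

The main revision is to calibrate with the candidates themselves. Inject each purified protein separately at several concentrations, checking whether multiple peaks give the same single SDS band. Next, inject a cold, reconstituted complex of verified composition. Compare these profiles with blots of every extract fraction. If the complex elutes earlier and the separate proteins each reach the 110 kDa fractions, withdraw the assignment. For any membrane-bound candidate, reproduce the extract's detergent and lipid before ruling it out.

Follow up with co-immunoprecipitation and with scaffold-depleted and rescued extracts, measuring expression. Evidence from different groups is mixed, and disorder offers no standard correction factor, so check the behaviour on this column.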